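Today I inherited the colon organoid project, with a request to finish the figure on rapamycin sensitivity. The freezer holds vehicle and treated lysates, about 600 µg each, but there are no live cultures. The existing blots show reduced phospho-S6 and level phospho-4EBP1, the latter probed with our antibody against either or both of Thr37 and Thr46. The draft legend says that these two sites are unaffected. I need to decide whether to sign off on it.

What would this antibody see if rapamycin left many molecules with one phosphate where they had two? It would still bind them. The double form could be shrinking and the single form growing beneath a level band. Evidence for such masking is thin, so I need to measure each form in these samples. The antibody can collect the peptides, and a mass spectrometer can tell them apart.

I'll start by choosing a protease that keeps both sites within one peptide without damaging the epitope. My mass list must allow for missed cleavages and 79.97 Da for every phosphate.

Frozen lysates rule out metabolic labelling, so I need heavy synthetic versions of the single form, the double form and an unmodified 4EBP1 peptide. I'll denature, reduce, alkylate and digest 150 µg portions, give every digest the same amounts of standards, and clean up on C18.

Capture will run overnight at 4°C on magnetic beads bearing our covalently linked antibody, with separate beads for the unmodified peptide. The washes are PBS, then 10 mM ammonium bicarbonate, then water. Dirty spectra would call for buffered 1 M KCl first.

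I'll elute onto the MALDI plate with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid, keeping the spots tight. After verifying peaks in reflector mode, I'll quantify in linear mode. Each standard should sit 8 Da higher per labelled lysine and 10 Da higher per labelled arginine.

The crucial calculation is done form by form: treated endogenous/standard divided by vehicle endogenous/standard, divided again by the total 4EBP1 fold change.

Replicate captures will show my technical error, and I'll check that missed cleavage is comparable between digests. I can't infer occupancy from peaks that may capture and ionise differently, or place the lone phosphate without MS/MS. The legend stays only if both forms hold steady.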